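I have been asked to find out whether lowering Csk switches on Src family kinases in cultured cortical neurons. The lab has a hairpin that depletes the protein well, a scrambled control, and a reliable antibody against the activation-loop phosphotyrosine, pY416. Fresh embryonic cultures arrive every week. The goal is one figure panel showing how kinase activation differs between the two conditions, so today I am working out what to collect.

Where would the change happen? Adaptors bring Csk to the plasma membrane, but Fyn also sits around the nucleus, where Csk is scarce. That unaffected pool could keep whole-lysate pY416 nearly flat despite real activation. Dividing by total kinase or immunoprecipitating it would leave the pools mixed.

So I need to tag the surface before lysis. I will label intact cells with 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C, quench with glycine, and extract in 1% Triton X-100 with protease and phosphatase inhibitors. I must leave out SDS, since the kinases carry no biotin and only come along with labeled partners. After saving some input, I will capture the rest on streptavidin beads and blot both for pY416.

My readout is R = pull-down pY416 / input pY416, at fixed loading proportions. I will test paired knockdown/control ratios of R against one and show both signals too. Support for this approach is narrow, so a pilot comes first. A rising bead signal over steady input would support local activation.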